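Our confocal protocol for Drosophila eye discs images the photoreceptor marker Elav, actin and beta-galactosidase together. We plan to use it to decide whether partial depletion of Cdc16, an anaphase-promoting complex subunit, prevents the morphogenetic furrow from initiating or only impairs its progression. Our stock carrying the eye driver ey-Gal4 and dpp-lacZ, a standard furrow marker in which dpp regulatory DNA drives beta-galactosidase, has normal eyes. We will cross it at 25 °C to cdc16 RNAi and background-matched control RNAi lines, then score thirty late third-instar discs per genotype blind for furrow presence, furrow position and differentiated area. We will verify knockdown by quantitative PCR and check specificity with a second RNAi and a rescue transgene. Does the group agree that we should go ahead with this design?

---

The readout should separate the two main outcomes. A furrow that started and stalled leaves Elav-positive cells behind it, whereas one that never started leaves none, and actin shows the groove independently of the reporter. Off-target effects are well covered by the second RNAi and the rescue.

Because ey-Gal4 acts early and Cdc16 is needed for mitosis, depleted discs may also be smaller than controls. That could be how initiation fails, but we are asking which step fails, and can answer that without claiming a direct mechanism.

The marker itself is harder to dismiss. We want to describe Cdc16 depletion in an otherwise normal eye, yet every scored animal will carry dpp-lacZ. That name covers both separate reporter transgenes and enhancer traps inserted in dpp itself, and an insertion there can reduce the gene's function. Dpp is required to start the furrow and also helps it advance. One good copy can suffice in a healthy disc, so the stock's normal eyes tell us little. In a disc already short of cells, however, Wingless from the margins lies closer to the initiation site, and a modest loss of the opposing Dpp signal could turn a slow furrow into an absent one.

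Would our controls reveal this? The control RNAi would look normal, the second RNAi would reproduce the interaction, and rescue would remove it by restoring Cdc16. Quantitative PCR would confirm knockdown either way. Every check could therefore pass while we attributed to Cdc16 alone an initiation failure that also needs the reporter chromosome. We cannot say this is probable without knowing the insertion, but it is plausible and would change our answer.

We should therefore add one comparison before committing to the full experiment. We should cross both cdc16 and control RNAi to ey-Gal4 with and without dpp-lacZ, scoring by Elav and actin. If the phenotypes match, the design can proceed, and if they differ, our conclusion should rest on the reporter-free discs.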